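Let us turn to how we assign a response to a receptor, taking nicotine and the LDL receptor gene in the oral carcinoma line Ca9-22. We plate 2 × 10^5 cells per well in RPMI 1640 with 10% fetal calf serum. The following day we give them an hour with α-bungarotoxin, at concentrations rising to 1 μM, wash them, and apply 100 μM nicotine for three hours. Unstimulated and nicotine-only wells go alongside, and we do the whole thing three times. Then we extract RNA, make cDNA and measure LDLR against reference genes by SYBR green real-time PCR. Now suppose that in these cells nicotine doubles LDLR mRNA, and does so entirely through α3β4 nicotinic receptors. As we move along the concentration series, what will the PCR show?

We will see a flat line. LDLR mRNA will be about twice the unstimulated level in the nicotine-only wells, and it will stay there at every concentration of α-bungarotoxin up to 1 μM. With efficient amplification, all the nicotine-treated samples will cross threshold about one cycle earlier than the unstimulated ones after correction to the reference genes, with some scatter but no trend.

The reason lies in the selectivity of the antagonist. α-Bungarotoxin binds tightly to muscle-type and α7 receptors, and also blocks those containing α9, but it leaves α3β4 receptors essentially untouched at these concentrations. After the hour of pretreatment and the wash, the receptors carrying our response are fully available, and 100 μM nicotine activates them as usual.

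We might wonder whether the antagonist could lower LDLR mRNA by itself and give us a false impression of block, since we have no wells receiving it alone. For that to happen, LDLR expression would have to depend on ongoing activity of a toxin-sensitive receptor, or the peptide would need some unrelated action strong enough to remove a substantial share of the message within four hours. Neither is likely. Basal LDLR transcription is governed mainly by sterol supply through SREBP, and all our wells have the same serum. The toxin is a highly selective ligand acting at the cell surface, and we wash away whatever has not bound. We therefore have no good reason to expect it to bend the curve.

Had the response run through α7, we would have seen the induction fall towards baseline as the concentration rose, because the toxin dissociates slowly enough to outlast the wash. With α3β4 responsible, we get the full doubling across the series.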